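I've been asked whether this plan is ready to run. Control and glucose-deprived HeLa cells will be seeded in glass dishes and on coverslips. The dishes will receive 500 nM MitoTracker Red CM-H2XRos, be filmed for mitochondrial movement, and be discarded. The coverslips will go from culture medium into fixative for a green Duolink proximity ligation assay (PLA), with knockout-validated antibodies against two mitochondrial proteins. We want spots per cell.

Antibody specificity is the obvious worry, but the knockout validation covers it.

What makes me pause is a stain and a counting assay in one experiment, since a label introduced for one purpose can change what another method detects. Loading this MitoTracker before fixation can lower PLA counts, which could blur or exaggerate the effect of glucose deprivation. Nobody knows the mechanism, but the counted cells would at least have to meet the dye.

Ours never do. It goes only into the dishes, and those are thrown away after filming. The coverslips already give dye-free counts, so I'll approve the plan as written. I'll fix in 4% paraformaldehyde, process both conditions together, project whole-cell stacks, set one threshold from the negative controls, and divide total spots by nuclei.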